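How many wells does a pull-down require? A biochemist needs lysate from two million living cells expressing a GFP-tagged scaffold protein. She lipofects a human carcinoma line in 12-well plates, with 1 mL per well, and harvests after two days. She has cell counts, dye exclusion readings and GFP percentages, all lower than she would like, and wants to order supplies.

A useful cell must be present, alive and expressing. If a well contains N cells, floating ones included, a fraction v is viable, and a fraction p of those expresses, its yield is Y = Nvp. She needs 2,000,000/Y wells.

Simply scaling up treats v and p as fixed. Yet the complexes that deliver DNA can also activate caspases, even in serum-containing medium. If apoptosis removes half the cells, preventing it could roughly double Y through survival alone. Caspase inhibition can also raise p, for reasons that remain unsettled, and the two gains multiply.

The block should be in place when the trigger arrives and persist while cells are at risk. She should therefore add 2 µL of 50 mM Q-VD-OPh in DMSO per well, making 100 µM, apply the complexes 20 minutes later, and retain the inhibitor until harvest.

The gain has limited experimental support, so she should measure Y in triplicate against 0.2% DMSO before ordering. If her protein's interactions depend on caspases, the treatment is unsuitable.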